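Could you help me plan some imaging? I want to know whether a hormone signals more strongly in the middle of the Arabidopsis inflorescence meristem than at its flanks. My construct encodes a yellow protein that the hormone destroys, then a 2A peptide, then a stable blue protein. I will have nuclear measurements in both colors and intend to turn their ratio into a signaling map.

Grow a matching line without the degron, keeping the promoter, fluorophores and linker the same. One reporter of this design shows a reduced yellow/blue ratio in the middle of this meristem with no degron at all, for unknown reasons. If your sensor does likewise, your map will overstate signaling there. Image and process both lines identically, align their centers, scale each image to its mean ratio, and view the maps together. Trust the sensor wherever the control is even. Wherever the control drops, get independent evidence before describing signaling as high.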